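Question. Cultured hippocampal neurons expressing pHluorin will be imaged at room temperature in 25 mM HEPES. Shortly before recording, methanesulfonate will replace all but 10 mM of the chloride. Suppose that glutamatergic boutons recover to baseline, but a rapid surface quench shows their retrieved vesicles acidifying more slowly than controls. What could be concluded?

Model answer. The design uses one high buffer concentration throughout, and an ingredient in such excess can impede the process being measured. For trapped HEPES to mislead here, it would have to create the difference attributed to chloride. It can do so with gluconate, where 25 mM leaves a plateau that 5 mM does not, probably because the pump stalls after delivering a limited number of protons.

The substitute here, however, is methanesulfonate, which does not buffer in this range and permits complete reacidification at 25 mM HEPES. The slowing is also the effect known to persist across substitutes and HEPES levels in these cells. The straightforward reading therefore stands: chloride speeds the acidification of recycled glutamatergic vesicles.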